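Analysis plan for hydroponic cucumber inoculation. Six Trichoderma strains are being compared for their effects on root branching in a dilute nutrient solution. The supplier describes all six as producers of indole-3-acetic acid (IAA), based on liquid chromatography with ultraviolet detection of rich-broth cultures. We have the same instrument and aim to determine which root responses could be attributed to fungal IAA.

Each strain will be cultured in both rich broth and hydroponic solution containing enough sugar for growth, with and without 10 mM tryptophan. The hydroponic result will be primary, because broth producers can stimulate roots yet yield no detectable IAA in dilute medium. Since metabolites can co-elute, probable IAA must match the standard's retention time and spectrum, rise with tryptophan, and come from an extract that activates DR5::GUS seedlings. Spiked medium will verify recovery. For broth-only positives, attribution will be reported as unsupported, without excluding trace or root-induced production.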